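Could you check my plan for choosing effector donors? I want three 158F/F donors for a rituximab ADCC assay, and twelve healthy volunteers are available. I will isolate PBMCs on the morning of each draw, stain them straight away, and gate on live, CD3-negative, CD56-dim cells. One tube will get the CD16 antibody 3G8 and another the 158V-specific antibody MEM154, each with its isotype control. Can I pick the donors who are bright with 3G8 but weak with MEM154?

Yes, that reading suits your cells. It fails on plasmid-transfected NK-92 cells, which stain weakly with MEM154 even when they express 158V, probably because they carry too little receptor. Those lines need their variant assigned by sequencing. You are staining fresh primary CD56-dim NK cells, which are rich in CD16, and on these MEM154 can clearly distinguish donor genotypes.

1. Titrate both antibodies, then keep the concentrations and cytometer settings fixed for all volunteers.
2. Include fresh cells from a known V carrier and a known F/F donor, if available, as routine staining controls.
3. Apply your planned gate and confirm that each donor's NK cells are bright with 3G8.
4. Compare MEM154 staining with its isotype control and across donors. Clear staining indicates at least one V allele, while weak or absent staining on these 3G8-bright cells indicates F/F.
5. Repeat any sample with poor viability or a borderline signal.

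Go ahead with the stain, and choose your three donors from the 3G8-bright, MEM154-weak group.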